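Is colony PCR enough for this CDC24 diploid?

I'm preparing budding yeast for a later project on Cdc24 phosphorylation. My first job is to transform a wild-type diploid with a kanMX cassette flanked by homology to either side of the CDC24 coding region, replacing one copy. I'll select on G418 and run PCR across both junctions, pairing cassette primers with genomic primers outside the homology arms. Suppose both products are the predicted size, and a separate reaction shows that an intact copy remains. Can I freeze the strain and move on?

Yes, those results are the normal confirmation for the strain you are making.

There is a CDC24 construction in which a correct marker and correct PCR products can mislead you. When a fragment carrying point mutations spread along the gene is integrated into a heterozygous deletion diploid, the resulting haploids can be wild type at one or both of the sites nearest the 5′ end. PCR for marker position can't see those bases. Such haploids need the whole allele sequenced, including when repeated losses lead you to supply it on a centromeric plasmid instead.

Your fragment, though, carries no point mutations. You are making the heterozygous deletion itself, and the intended change is simply that a marker now occupies the place of one gene copy. That is exactly what PCR across both junctions tests. Your outside primers tie the cassette to the right locus, and the remaining reaction shows that the other copy is still there.

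Streak for single colonies, run the three reactions alongside the untransformed parent, and freeze a clone that gives the expected bands.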